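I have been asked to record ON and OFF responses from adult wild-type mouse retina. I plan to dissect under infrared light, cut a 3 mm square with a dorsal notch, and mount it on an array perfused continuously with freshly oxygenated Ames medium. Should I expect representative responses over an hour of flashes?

Most people would ask about hypoxia, but the continuous oxygenated perfusion covers that.

I also notice that I am disturbing live cells shortly before judging their normal activity, which can substitute a reaction for the state I want. Heavy doses of ribosome-stalling drugs can weaken the very protein associations being measured, probably by arresting translation initiation. With chick retina, corners tend to provoke spreading depression, a depolarising wave that suppresses responses, and I would need a rounded piece from tissue that had never folded.

That danger depends on a retina in which minor cuts readily start waves. Mine is mouse, which normally tolerates squares and notches. I will keep both, mount the piece as usual, and expect ordinary ON and OFF responses.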